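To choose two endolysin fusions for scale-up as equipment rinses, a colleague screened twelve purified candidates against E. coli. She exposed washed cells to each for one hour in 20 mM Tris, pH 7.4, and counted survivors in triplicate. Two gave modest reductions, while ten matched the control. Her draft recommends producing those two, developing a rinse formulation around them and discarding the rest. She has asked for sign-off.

The shortlist is premature. With the formulation still open, a ranking from one buffer could discard the best protein. A fusion that does nothing in salt-free Tris at pH 7.4 may remove several logs in equally dilute HEPES, or in Tris at pH 8.0, sometimes only after hours. Triplicates cannot expose that.

She should put all twelve through both buffers at 20 mM and both pH values, verified at 37°C. Starting near a million CFU/mL, she should plate neutralized samples at 0, 1, 3, 6 and 12 hours. Each combination needs its own storage-buffer control, and its score is log10(control CFU/treated CFU), provided that control survives. Buffer preferences are too poorly understood to infer from related constructs.

She can then rank candidates across this shared panel, favoring conditions a rinse could supply and confirming a preset one-log reduction in three independent cultures. Before scale-up, the finalists must also work on soiled equipment with the real salts, temperature, contact time and strains.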